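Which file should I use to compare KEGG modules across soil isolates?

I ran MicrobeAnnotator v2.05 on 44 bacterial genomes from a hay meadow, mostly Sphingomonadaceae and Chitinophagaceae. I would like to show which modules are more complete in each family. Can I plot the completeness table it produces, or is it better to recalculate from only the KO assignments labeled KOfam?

Both options can inflate completeness. Some KOfam profiles have no bit score cutoff, and your version passes every hit to them, even at e-values above 1, under the ordinary KOfam label.

Open your release's ko_list file, find the KOs without numeric thresholds, and drop them before recalculating. Report modules that depend on them as unassessed.

To pick up real but distant homologs, revisit the unfiltered hits for unannotated proteins. Keep those with e-values at or below 1e-5 and at least half the required score, then annotate a protein only if they unanimously indicate one KO.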